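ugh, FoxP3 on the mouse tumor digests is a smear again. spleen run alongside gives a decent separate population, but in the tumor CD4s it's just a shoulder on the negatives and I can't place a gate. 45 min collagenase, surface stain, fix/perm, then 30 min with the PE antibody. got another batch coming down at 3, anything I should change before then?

My first bet is that tumor background is swallowing the signal, since the spleen shows the antibody and fix/perm basically work. Dead cells, debris and autofluorescent myeloid cells all broaden the negatives. For 3 o'clock, add a fixable viability dye in protein-free PBS if you aren't using one, Fc block for 10 minutes, and block with 2% normal rat serum after permeabilizing. Gate live CD45+ singlets, dump CD11b, then take CD3+ CD4+.

Next is overloading, because tumor material leaves the cells unevenly fixed and stained. Filter at 70 microns, wash twice and stain no more than about 2 million total cells, resuspending fully as the fixative goes in. Use a transcription factor buffer set, extend the FoxP3 stain to an hour at room temperature or overnight at 4 degrees, and wash two or three times in perm buffer. If the digest is very dirty, a 40/80% Percoll gradient or CD45 beads will help.

The digest itself could also be hurting the cells. Trim away necrotic tissue, mince finely, include DNase I at about 50 to 100 micrograms per ml, and stop at 30 minutes with cold buffer containing serum and EDTA.

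To tell these apart today, put a piece of spleen through the same digest and run a tumor FMO for PE. If digested spleen smears, blame the digest. If the FMO is already broad, it's autofluorescence or spillover. If both look clean, suspect loading or nonspecific antibody binding, and a tumor tube with a quarter of the cells will test loading. While you wait, overlay spleen and tumor CD4s from the last run to see whether the negatives moved up or the positives moved down.

If you still get a shoulder, plot FoxP3 against CD25 or CTLA-4, which often pulls tumor Tregs into a gateable cluster. For later batches, try FoxP3 in APC or Alexa 647, where autofluorescence is lower.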